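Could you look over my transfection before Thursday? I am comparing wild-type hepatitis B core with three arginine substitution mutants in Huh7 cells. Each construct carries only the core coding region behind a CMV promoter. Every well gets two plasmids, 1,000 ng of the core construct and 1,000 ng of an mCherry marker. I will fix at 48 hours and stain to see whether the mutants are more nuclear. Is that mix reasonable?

Yes, keep your mix. An equal-mass cotransfection becomes a concern when the second plasmid supplies hepatitis B polymerase, usually to compensate for changes in the overlapping gene. Polymerase tends to retain core in the cytoplasm, so in that design one starts it below a fifth of the core plasmid mass. Your constructs contain just the core coding region, and their partner encodes mCherry. Nothing in these wells supplies polymerase, so that limit has no bearing on your marker.

Run the ordinary comparison. Give all four constructs the same DNA amounts, fix them together, and use one antibody with identical microscope settings. Add some wild-type wells at other doses and times, since normal core can be substantially nuclear at 24–48 hours or when little is expressed.

Have someone code the slides, then classify roughly 500 core-positive cells per sample as mainly nuclear, mixed or mainly cytoplasmic. Do three independent transfections and check by Western blot that core levels are similar. You can then read a reproducible difference from wild type as an effect of the substitution.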